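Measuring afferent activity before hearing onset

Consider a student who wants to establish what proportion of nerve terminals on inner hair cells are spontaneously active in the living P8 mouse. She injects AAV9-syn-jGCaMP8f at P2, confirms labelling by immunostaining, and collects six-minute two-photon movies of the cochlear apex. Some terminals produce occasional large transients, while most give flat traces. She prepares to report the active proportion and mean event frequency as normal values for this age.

A flat trace shows only that nothing rose above the noise. A terminal is small, and when it contains little indicator, modest calcium signals are lost among random fluctuations in photon count. Immunostaining can look convincing even under these conditions. Neonatal viral delivery can therefore be expected to give rates about an order of magnitude below those from transgenic GCaMP6, despite the newer sensor.

The student should repeat the measurement in NeuroD1-Cre mice carrying Cre-dependent GCaMP6f, or in Snap25-GCaMP6s mice. After motion correction, each trace is converted to (F − F0)/F0, where F0 is resting fluorescence. An event must exceed twice the trace's standard deviation and have a half-maximum width above 200 ms. Frequency is events divided by time, and the active proportion is active terminals divided by visible terminals, quoted with movie length.

Weak expression remains a probable explanation supported by limited evidence. She can examine it by plotting frequency against resting brightness. Viral labelling is still useful for gross contrasts between identically injected groups, provided its rates are read as lower bounds.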